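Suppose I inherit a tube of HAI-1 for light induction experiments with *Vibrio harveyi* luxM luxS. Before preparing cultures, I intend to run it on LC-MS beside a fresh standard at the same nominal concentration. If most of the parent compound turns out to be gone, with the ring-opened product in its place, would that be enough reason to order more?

Yes, that would justify replacing it.

Good HAI-1 risks being thrown away when the only evidence against it is a dim culture. A luxM luxS strain can stay almost dark on intact HAI-1 in mid-exponential growth while still responding to it when a little AI-2 is present. Experience varies among laboratories, which is why anyone judging a stock by light should test their cells with each signal and with the pair.

You will be measuring the molecule directly. Loss of the parent peak, together with the appearance of its hydrolysis product, shows degradation whatever the strain or read time. Adding AI-2 to a bioassay would not change that conclusion, since even a partly degraded stock could retain some activity.

Just follow normal analytical practice. Dilute both materials in the same acidified solvent immediately before injection, run a blank, and stay within the detector's linear range. Identify the parent by retention time and mass, then compare peak areas. If most of it has gone, discard the tube and order a new one.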